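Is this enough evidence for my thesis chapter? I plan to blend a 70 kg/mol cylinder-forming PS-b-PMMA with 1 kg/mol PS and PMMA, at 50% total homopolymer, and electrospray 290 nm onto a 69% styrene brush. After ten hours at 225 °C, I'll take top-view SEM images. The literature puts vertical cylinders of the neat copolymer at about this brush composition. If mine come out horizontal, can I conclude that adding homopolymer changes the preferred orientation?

No. Horizontal cylinders are what you should expect from this kind of blend, but your plan can't show that blending is the reason. The literature rules come from films that differ from yours in copolymer, brush preparation or processing. Short chains might collect at the substrate and change what it favors. It is also possible that your brush or free surface already favors horizontal cylinders, and the homopolymer just lets the film get there.

You need a well-ordered neat film of your own for comparison.

1. Prepare neat copolymer and a blend from the same lot. Make the blend 50% copolymer, 25% PS and 25% PMMA by mass.

2. Electrospray both to the same thickness on substrates from one brush preparation.

3. Anneal them together until the neat film orders. This matters most. Neat films of this kind are still poorly ordered and randomly oriented after 12 hours at 220 °C, so you will probably need a hotter, longer anneal. The blend must get that same treatment.

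4. Image the top and a cleaved edge of each, and use GISAXS to assess orientation over a larger area. A top view alone can't show whether the interior has ordered.

If the neat cylinders are vertical and the blend's are horizontal, you can say that blending changes the preference. If both are horizontal, your surfaces or process already favor that orientation. If both are vertical, the usual rule holds for your cylinders under those conditions. A neat film that stays random below its surface leaves the question open. Since temperature can itself change orientation, state your conclusion for the anneal that the pair actually shared.

Add the neat film and the cross sections to your plan, and make the claim only if ordered neat cylinders stand while those in the blend lie down.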